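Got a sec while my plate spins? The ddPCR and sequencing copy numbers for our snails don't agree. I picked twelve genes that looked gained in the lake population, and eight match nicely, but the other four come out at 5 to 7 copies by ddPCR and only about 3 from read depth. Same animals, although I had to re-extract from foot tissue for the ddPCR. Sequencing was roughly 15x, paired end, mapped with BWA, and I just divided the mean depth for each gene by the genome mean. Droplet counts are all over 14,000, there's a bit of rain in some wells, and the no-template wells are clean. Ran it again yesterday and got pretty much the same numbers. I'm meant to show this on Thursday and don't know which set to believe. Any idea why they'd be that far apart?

My bet is that read depth is underestimating those four because only part of each gene is amplified. ddPCR counts one short amplicon, whereas your mean includes all the unamplified sequence too. First check the units, though: a depth ratio of 3 means six copies in a diploid. If all twelve were converted identically, the eight matches argue against that explanation.

Plot depth along the four genes in 500 bp windows, pooling lake animals and marking the exons and amplicons. If it reaches 5 to 7 copies around the amplicon, report the gain for that segment. If only exons are raised, recalculate from those alone. They could be retrocopies or complete copies whose introns are too diverged to align, so look for reads joining exon to exon before calling them retrocopies.

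If depth is flat, BLAST the amplicons against the assembly. A second copy would split the reads while ddPCR counts both, so sum depth across the matches without a mapping quality filter.

Failing that, rerun the four with a matching gene, using old and new extracts if you have both, restriction-digested DNA and a second reference assay. Check whether moving the threshold through the rain changes much. I'd rank extraction and rain low, given eight matches and a consistent repeat.

For Thursday, show both sets with the depth plots. I'd provisionally trust ddPCR for the amplicons, but label whole-gene copy number as unresolved for those four.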